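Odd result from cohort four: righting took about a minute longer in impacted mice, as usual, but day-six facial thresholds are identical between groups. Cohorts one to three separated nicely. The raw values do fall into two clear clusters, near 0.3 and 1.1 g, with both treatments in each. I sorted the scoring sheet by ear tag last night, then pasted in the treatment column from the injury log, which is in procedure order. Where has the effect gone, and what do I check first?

The effect is probably still there, under scrambled labels. You pasted treatments in procedure order beside scores in ear tag order, which would mix both treatments into each cluster and erase the difference.

1. Save a copy of the sheet as it stands, then recover the original scores from version history or paper records.
2. Check five or six ear tags against the injury log. Any wrong treatment confirms the mismatch.
3. Rebuild the whole sheet by matching on ear tag with XLOOKUP or a merge, checking for missing or duplicate tags. Also confirm that last night's sort moved entire rows, so that each threshold still belongs to its mouse.
4. Replot the individual values. I'd expect impacted mice mostly near 0.3 g and shams near 1.1 g, but assign treatments only from the log, never from the cluster.

If the correctly matched groups are still mixed, see whether the clusters follow tester, cage, session or filament set, and compare them with baseline values. Check tag readings against cage cards too, and retest blind if the mice are still within the sensitive period. Impact placement is worth checking only if shams prove normal and some impacted mice remain near 1.1 g, since hits too far forward may delay righting as usual without sensitizing the face.

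For future cohorts, keep treatment in a separate key and join it by ear tag after scoring, which also protects your blinding.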